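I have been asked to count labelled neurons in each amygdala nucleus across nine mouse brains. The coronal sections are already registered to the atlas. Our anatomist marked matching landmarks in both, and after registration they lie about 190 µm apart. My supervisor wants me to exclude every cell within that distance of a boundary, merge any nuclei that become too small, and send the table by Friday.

Before I sacrifice those nuclei, I need to know whose error that margin represents. It combines the registration's mistakes with the anatomist's, and hers could be several times larger. Asking her to mark again would miss any habit of choosing the wrong section.

I need sections with a known mapping, G. I'll reslice the atlas at our cutting angle and spacing, add rotations, shifts and warps from our real registrations, change the contrast, and save the transforms. Our unchanged pipeline will estimate a mapping, T, while she marks the unregistered slices blind, picking sections herself.

For atlas landmark a, true slice position s and her mark h, I'll report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|.

If her error alone approaches 190 µm, that figure is a poor reason to merge nuclei. I can't simply substitute the simulated algorithm error, because untorn slices of the atlas flatter the software. I'll check whether our conclusions hold at both margins and flag those that change.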